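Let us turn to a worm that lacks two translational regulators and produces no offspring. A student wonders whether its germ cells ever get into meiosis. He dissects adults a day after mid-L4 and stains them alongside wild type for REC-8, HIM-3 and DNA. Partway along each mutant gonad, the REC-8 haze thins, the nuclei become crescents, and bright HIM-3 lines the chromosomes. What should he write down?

He should write that these germ lines enter meiosis. Some of you hesitated at the genotype, and there is a reason to pause. When RNA regulators are removed, a marker can go dark although the cells still make the transition. That is what gld-1 gls-1 does to HIM-3. In that mutant you establish entry with an antibody to phosphorylated SUN-1, together with the fall in nucleoplasmic REC-8 and the crescents.

But look at what our student has. His mutant shows bright HIM-3, just where REC-8 and nuclear shape change. The danger we recalled is a false negative caused by an absent signal, and his signal is plainly present. With all three readouts agreeing, the standard stain is adequate, and he needs no further antibody.

He therefore proceeds in the ordinary way. He scans each gonad from its distal end, counts those with this boundary, divides by the number examined and states which markers he used. Has he shown that meiosis finishes? He has not, because cells can enter and later abandon it. Explaining the sterility is his next experiment.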